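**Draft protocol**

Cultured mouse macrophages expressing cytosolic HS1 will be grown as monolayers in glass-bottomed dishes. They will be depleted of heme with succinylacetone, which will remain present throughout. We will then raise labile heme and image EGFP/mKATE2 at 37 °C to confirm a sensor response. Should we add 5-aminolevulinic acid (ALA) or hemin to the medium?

**Comments**

Baseline saturation is the obvious concern, but prior depletion addresses it. Dosing through the medium also depends on entry, and a covering that blocks entry makes a sound sensor look broken. Leaf discs can fail to respond to surfactant-free hemin, probably for that reason. Results are mixed, so plant workers should check, using ALA and gabaculine to raise and lower heme.

Macrophages, however, have no cuticle or wall, and are well known to take up hemin. Use it as usual. ALA would serve poorly, since succinylacetone blocks the enzyme that consumes it.

1. Prepare fresh hemin, protected from light.
2. Add 0, 1, 5 and 10 µM, with matched vehicle.
3. Incubate for about four hours.
4. Image both channels, expecting lower ratios with hemin.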